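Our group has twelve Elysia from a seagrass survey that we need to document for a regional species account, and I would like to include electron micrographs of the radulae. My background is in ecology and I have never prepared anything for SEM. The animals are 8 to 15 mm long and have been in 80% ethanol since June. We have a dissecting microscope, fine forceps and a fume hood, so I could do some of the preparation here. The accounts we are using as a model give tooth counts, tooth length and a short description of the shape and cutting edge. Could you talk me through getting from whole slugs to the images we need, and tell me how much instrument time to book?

I'd clean the radulae yourself, have the facility coat them, and book three three-hour sessions with a technician, a few days apart. Practise on one animal first.

Photograph and measure each slug, and save foot tissue in 95% ethanol for DNA. Dissect out the buccal mass, the small muscular bulb just behind the mouth. Soak it in 10% KOH at room temperature, wearing gloves and goggles, until the tissue clears, usually several hours to overnight. Dilute household bleach removes stubborn tissue in minutes, but watch it closely. Keep the ascus, the sac of used teeth, attached.

Rinse three times in distilled water, transferring by pipette, since the radula is easily lost. Photograph it wet under a compound microscope if available, as counting is often easier there. Lay it on its side, both limbs exposed, in a droplet on a coverslip fragment and let it air dry. Fix the glass to a labelled stub with a carbon tab, bridge its edge with carbon paint, and request about 10 nm of gold/palladium.

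Start at 5 kV with secondary electrons and a 10 mm working distance. Take the whole radula at roughly 200 to 500x, the leading tooth side-on at 1,000 to 2,000x, and cutting edges at 5,000 to 10,000x. Count ascending and descending limbs separately, note ascus teeth, and measure the leading tooth from base to tip.

One radula can carry both smooth and denticulate teeth, so image every accessible, fully formed edge in both limbs, tilting before calling one smooth. Score each by position, excluding hidden, dirty or broken edges. Report the proportion denticulate per limb, and illustrate both states if present.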